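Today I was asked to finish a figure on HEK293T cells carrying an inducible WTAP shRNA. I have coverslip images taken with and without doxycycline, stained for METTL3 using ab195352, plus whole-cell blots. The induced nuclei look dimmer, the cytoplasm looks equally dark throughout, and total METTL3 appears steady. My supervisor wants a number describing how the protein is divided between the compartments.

Images like these can arise when METTL3 moves somewhere the antibody cannot detect it. Abcam ab195352 largely fails to stain the cytoplasmic pool, despite being knockdown-validated and recognizing both pools on denaturing blots. Dimmer nuclei with steady total protein fit that explanation, so my ratios could be badly inflated.

I will repeat the staining using Proteintech 15073-1-AP, diluted to distinguish control from METTL3-depleted cells in both compartments. My positive control will be breast cancer cells given 5 mM aspirin and 3 mM nicotinamide for 24 hours.

Only one laboratory's work supports this explanation, so I will check it. Matching cultures will supply whole-cell, nuclear and cytoplasmic lysates to blot for METTL3 and purity markers. Ideally, I will also put tagged METTL3 into METTL3-depleted cells and confirm that both stains track the same movement.

Once I see cytoplasmic signal in the positive control, I will subtract each compartment's background from its mean and divide nuclear by cytoplasmic, cell by cell. The figure will show both intensities, their ratio and whether fractionation points the same way.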